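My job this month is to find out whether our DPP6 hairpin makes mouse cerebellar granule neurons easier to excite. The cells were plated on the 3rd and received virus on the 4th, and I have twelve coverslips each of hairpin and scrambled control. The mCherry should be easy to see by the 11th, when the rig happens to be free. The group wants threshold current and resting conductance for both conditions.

The 11th is only day 8, when these neurons are still changing electrically. They settle at about two weeks, and losing DPP6 then changes conductance much more. Scrambled controls would account for drift, but neither they nor capacitance normalisation could supply an effect that isn't there yet.

So I need the 17th to the 21st, which are days 14–18. I'll arrange feeding, hold back spare coverslips and plate another preparation if numbers look short. Before trusting the window, I want controls firing repetitively without sodium channel blockers, with no daily trend in resting potential or input resistance.

Then I'll alternate conditions, take G = ΔI/ΔV from small steps near rest, and log capacitance, resting potential and threshold current. I expect depolarised cells with higher resistance, lower threshold current and unchanged capacitance. Loss of acid-sensitive conductance and rescue with hairpin-resistant DPP6 will test specificity.

The timing rests on thin evidence, and longer hairpin exposure may contribute. Since our medium is new to me, I'll pilot both groups near days 10, 14 and 18, then fix the window for the main preparations.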